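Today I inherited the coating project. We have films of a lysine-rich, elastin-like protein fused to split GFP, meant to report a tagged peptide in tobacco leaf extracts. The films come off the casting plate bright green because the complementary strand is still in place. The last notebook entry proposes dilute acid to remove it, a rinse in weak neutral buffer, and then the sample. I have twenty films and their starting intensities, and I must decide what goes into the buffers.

All those lysines worry me. Once emptied, GFP's negatively charged pocket rim could cling to the positive film and shut peptide out, so weak buffers might leave it dark for good. I will screen that attraction with 1.25 M NaCl in both the acid and the refolding rinses. On Ultrabithorax fibers the useful window is 1.0–1.25 M, since 0.5 M is insufficient and 1.5 M leaves high background. The mechanism is inferred and my material differs, so I will compare films with and without peptide across 0.5–1.5 M.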